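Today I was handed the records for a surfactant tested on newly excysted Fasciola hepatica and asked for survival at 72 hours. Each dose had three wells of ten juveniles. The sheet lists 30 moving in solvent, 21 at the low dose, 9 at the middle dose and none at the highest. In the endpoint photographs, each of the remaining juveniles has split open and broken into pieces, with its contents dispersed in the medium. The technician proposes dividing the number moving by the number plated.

The juveniles that stopped moving have physically come apart, and that settles how to count them. Movement is a poor guide to survival when a fluke lies still with its body intact. Such an animal may be paralysed and stay alive for days, even at around a thousand times the motility IC50, so I would need live/dead staining before calling it dead.

These wells contain no animals of that kind. Every juvenile is either moving, and therefore alive, or in fragments, and therefore dead. The photographs already supply evidence of death that is independent of motility, and a stain would not change anyone's category.

I will use the technician's calculation, 100 × number moving / number plated. Survival comes to 100% in solvent, 70% at the low dose, 30% at the middle dose and 0% at the highest. I will give the counts for each well and note that death was established by disintegration. The report can say that the surfactant killed juveniles under these culture conditions.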